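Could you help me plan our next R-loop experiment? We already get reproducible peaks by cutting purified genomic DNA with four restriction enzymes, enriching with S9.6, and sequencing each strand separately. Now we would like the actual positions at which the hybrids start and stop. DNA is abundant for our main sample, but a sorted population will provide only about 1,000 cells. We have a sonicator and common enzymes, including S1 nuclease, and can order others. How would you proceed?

Order mung bean nuclease, since the choice of enzyme matters most. It takes off the displaced strand and opens the hybrid–duplex junction, yet hybrids remain recoverable after a night's digestion. Your present peaks mostly end at restriction sites. Leave the S1 aside, as it can give false endpoints even in short reactions and produces less trustworthy strand-specific maps. Whether optimization could rescue it remains open.

1. Set up the main sample in 100 µl with 5 U of mung bean nuclease, and hold it at 37 °C overnight. This amount applies to TaKaRa enzyme and Arabidopsis DNA. If your supplier or DNA load differs, titrate around it for crisp edges without loss of familiar peaks.
2. Recover the DNA by phenol-chloroform extraction.
3. Sonicate to an average near 250 bp.
4. Enrich with S9.6, make a single-stranded DNA library, and sequence it.
5. Assign boundaries where read starts stack up, since sonication scatters additional ends at random.
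6. For the sorted cells, reduce digestion to two hours, add the first adapter ahead of immunoprecipitation, and carry out extension on the beads. Expect signal at roughly 70% of reference peaks. Collecting 10,000 cells should bring back nearly all of them.
7. Pretreat a control aliquot with RNase H and make sure the signal disappears.
8. Process a restriction digest in parallel. The new peaks should share its loci and strands, generally be shorter, and end within 5 bp of a restriction site far less often.
9. Assemble a synthetic half R-loop whose junction you know. Treat 10 ng with 20 U for ten minutes at 37 °C, then immunoprecipitate and sequence it. The first bases of the reads should concentrate at that junction.

Do that last check before claiming near-single-nucleotide accuracy, because support for such precision is limited. Remember also that both genomic libraries rely on S9.6, so their agreement cannot exclude antibody bias, and that every genomic edge is a population average.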